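Habitat models use combined land cover maps to identify where a species prefers to live. When the contributing maps disagree, however, a site's score is split among vegetation classes. Species found at poorly classified sites can then appear to favour edges, or to avoid nearly everything.

Microscopists correlate two images to learn whether proteins lie together. At very high resolution, a rare protein yields sparse, noisy spots, which probably lower the correlation wherever it lies. In both fields, unreliable observations can be mistaken for a biological difference.

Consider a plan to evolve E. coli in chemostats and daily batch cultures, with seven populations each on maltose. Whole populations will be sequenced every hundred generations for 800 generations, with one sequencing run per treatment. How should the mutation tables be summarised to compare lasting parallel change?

Repeated observation collects fleeting signals along with durable ones, and a summary that mixes them penalises the messier group. Mutations detected once correspond to the disputed sites and stray spots, and Jaccard similarity to the affected score. Private ones add only to its denominator, so whichever regime or run produces more will seem less parallel.

Here no new map or label is required, because the series itself reveals persistence, which frequency cutoffs and chance corrections cannot. Remove ancestral, synonymous and rare variants, and count time points per mutation. Then prepare two gene lists per population, from all mutations and from those detected at least twice. Compare mean within-treatment similarity for each, permuting population labels. Present both results, and base the conclusion on the persistent lists, but spread both treatments across the runs, since run-specific errors can recur and pass this filter.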